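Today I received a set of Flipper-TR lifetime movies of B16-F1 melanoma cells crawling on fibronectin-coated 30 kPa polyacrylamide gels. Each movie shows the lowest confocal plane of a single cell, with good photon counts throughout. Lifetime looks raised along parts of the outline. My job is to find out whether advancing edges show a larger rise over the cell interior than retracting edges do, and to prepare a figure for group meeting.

The natural first move is to subtract interior lifetime from edge lifetime and compare the result between advancing and retracting sectors. Is there any reason not to?

There would be on glass or PDMS. On those surfaces, adhered membrane reads about 0.25 ns shorter than free membrane, and the free membrane curving up at the outline adds a 1–2 µm rim unrelated to actin. That calls for trimming the rim or subtracting an actin-arrested profile. But these cells are on 30 kPa polyacrylamide, and the top-bottom difference is not evident on such gels from 0.1 to 50 kPa. Mixing two membranes with the same lifetime cannot produce a rim. Stiffer gels still support lateral gradients, so there can be a real signal to measure. I will use the ordinary comparison and keep the outermost pixels.

1. I will segment each frame, masking out labelled internal vesicles, and use the same lifetime fitting settings throughout.
2. I will calculate local edge velocity, counting sectors above +0.2 µm/min as advancing and those below −0.2 µm/min as retracting. The rest are quiet.
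3. I will pool photons from the outer 2 µm of each sector for its edge lifetime.
4. I will take the interior value from membrane at least 10 µm from the outline where possible, so that it lies clear of a protrusion's gradient.
5. I will compute τ_edge − τ_interior, average it by class within each cell, and compare classes in a paired analysis with cells as the units, checking consistency across imaging days.
6. I will plot those pairs beside the full edge-to-centre profiles.

A larger rise at advancing edges would be consistent with higher tension there, and I can read it that way directly. The axis will be in nanoseconds, because lifetime also responds to lipid composition and I have no tension calibration for this line.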